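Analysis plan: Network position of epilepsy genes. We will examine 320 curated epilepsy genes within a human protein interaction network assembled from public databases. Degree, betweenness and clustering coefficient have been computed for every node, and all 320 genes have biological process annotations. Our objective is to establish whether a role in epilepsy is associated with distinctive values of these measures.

Epilepsy genes favour processes such as ion transport, whose topology could be mistaken for a disease signature even with degree-matched controls or systematic data. The primary reference will therefore be 1,000 non-disease sets mirroring their functional profile. As annotations overlap, each will begin as 320 random genes and undergo single replacements, accepted only when the total squared discrepancy in per-process counts decreases, until it stabilises. We will compare quartiles against these and unmatched sets, describing a difference as going beyond annotated function only if it survives matching.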